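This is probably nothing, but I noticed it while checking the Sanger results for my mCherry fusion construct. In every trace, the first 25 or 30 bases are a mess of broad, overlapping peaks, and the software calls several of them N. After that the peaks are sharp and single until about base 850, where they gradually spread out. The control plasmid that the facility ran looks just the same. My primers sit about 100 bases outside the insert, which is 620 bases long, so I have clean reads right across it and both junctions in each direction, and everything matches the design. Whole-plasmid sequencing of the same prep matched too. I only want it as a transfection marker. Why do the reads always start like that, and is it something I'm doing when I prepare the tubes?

That's normal for Sanger sequencing, and it's nothing you're doing to the tubes.

The instrument reads the sequence by separating dye-labelled fragments by length in a capillary. The shortest fragments, just beyond the primer, don't migrate in a neat order because the attached dye has a large effect on their mobility. They're also recovered poorly during cleanup and can run alongside leftover dye and salts. The result is the broad, overlapping peaks and Ns you see over the first 20 to 40 bases.

The spreading after about base 850 is normal too. As fragments get longer, one extra base makes proportionally less difference, so neighbouring peaks eventually merge. The facility's control shows the same pattern, which confirms that it comes from the method.

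Your primers are well placed, because sitting 100 bases out puts the messy start in the vector and leaves the whole insert within the good stretch. Keep allowing 50 to 100 bases in future designs, and trim the poor ends before aligning so they don't show up as false mismatches.

With clean reads in both directions across the insert and junctions, plus a matching whole-plasmid sequence, your construct is verified. Go ahead and transfect.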